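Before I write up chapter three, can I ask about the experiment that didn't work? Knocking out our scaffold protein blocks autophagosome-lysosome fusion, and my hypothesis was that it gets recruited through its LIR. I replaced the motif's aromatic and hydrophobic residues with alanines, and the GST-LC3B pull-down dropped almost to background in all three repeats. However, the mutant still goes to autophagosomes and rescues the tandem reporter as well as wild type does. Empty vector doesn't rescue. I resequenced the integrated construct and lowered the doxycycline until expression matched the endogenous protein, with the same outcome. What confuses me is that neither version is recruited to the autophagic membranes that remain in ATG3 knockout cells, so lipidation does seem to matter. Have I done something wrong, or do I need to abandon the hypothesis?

Nothing here suggests you did anything wrong, and I would keep the hypothesis for now. Your sequencing, matched expression and empty vector cover the obvious artefacts. But a double-alanine mutant can lose LC3B binding and still bind other ATG8s well enough to function, possibly through residues flanking the motif.

The ATG3 result fits, because that knockout prevents lipidation of all the LC3s and GABARAPs, whereas your pull-down tested only soluble LC3B. My first bet is that the mutant still binds a GABARAP, through the same region or a second site, particularly as that subfamily matters more for fusion. Next is recruitment through a partner that itself binds ATG8s, such as PLEKHM1, which could also make your LIR redundant. Finally, the membranes in ATG3 knockouts may simply not mature to the stage your scaffold recognises.

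The quickest test is to repeat the pull-down with both versions against all six ATG8s. Alongside, build and test a deletion of the core and its C-terminal flank, unless it lies in a folded domain. Try positions −1 to +8, counting the aromatic residue as 0, though the boundaries may need adjusting. If it loses binding throughout and is normally expressed and stable, repeat the rescue. Failed recruitment and rescue would support your hypothesis, but deletions can damage other functions, so cross-check by depleting the ATG8s your alanine mutant still binds.

If the deletion retains binding, use purified proteins to see whether it is direct, and an ATG8 with a mutated LIR docking site to see whether a second LIR is likely. If a mutant binds none yet rescues, look for partners by IP and mass spectrometry, then deplete the best candidates. Losing recruitment of only the mutant would indicate redundancy, while losing both would point to the partner as the main route. For maturation, check whether the ATG3 knockout structures acquire STX17. If they do and still lack your scaffold, a simple stall is less likely.

You can start writing now, with a conclusion such as: "The double-alanine substitution impairs LC3B binding in vitro but preserves recruitment and rescue of autophagic flux, whereas recruitment requires ATG3." Show the rescue with its confidence interval, so readers can see how large a defect you can exclude. If time is short, do only the ATG8 panel and leave the rest for the discussion.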